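When does finding a microbe in an organ show that it got inside? Bacteria cultured from a crushed lymph node may never have entered its immune tissue, since they can lodge in the capsule and adjoining vessels. Rinsing is unlikely to remove them all, and stained sections are needed to locate them. Any specimen processed in one piece loses the distinction between arriving and entering.

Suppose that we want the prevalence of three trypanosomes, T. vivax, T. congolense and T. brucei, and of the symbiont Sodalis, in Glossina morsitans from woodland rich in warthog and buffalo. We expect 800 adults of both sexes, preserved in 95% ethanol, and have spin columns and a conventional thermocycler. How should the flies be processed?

A fly also has a compartment where microbes arrive without necessarily settling. Its gut receives trypanosomes from any infected animal that it bites, much as the node's vessels receive drained bacteria. Extracting the entire insect would count these arrivals and overestimate infection.

Unlike the node, the fly can be divided with one cut. Where to cut is a matter of observation: on preliminary evidence, swallowed trypanosome DNA leaves the head within 24 hours but stays in the abdomen for up to eight days. The head with proboscis also yields all four organisms. Several percent may be positive for T. brucei, although dissection usually finds it in the salivary glands of under 1% of flies.

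Detach the head and proboscis with a fresh blade, freeze, crush, purify and elute in about 60 µL. Accepting that midgut-only infections will be missed, use this one extract for trypanosome ITS1 and the Sodalis haemolysin gene.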